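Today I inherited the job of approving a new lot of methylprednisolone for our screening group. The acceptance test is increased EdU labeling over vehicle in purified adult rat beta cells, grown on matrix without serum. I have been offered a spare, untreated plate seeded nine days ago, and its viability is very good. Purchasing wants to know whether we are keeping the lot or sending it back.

A quick test on that plate could condemn a good lot. These cells can stop proliferating in response to glucocorticoids by day 6 while staying viable, so a negative would be inconclusive. I will request fresh cells and start the new lot, a trusted lot and vehicle on day 1, or by day 3 at the latest. I will renew them every three days and label on days 9–12. If the readout slips a few days, I will simply treat for longer, because an early start keeps recruiting cells for about two weeks.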